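What can replicates miss? In assays of fusion between two vesicle populations, the signal can be reproducibly strong with the fluorescent probes arranged one way and weak with them swapped, possibly because dyes transfer without fusion. Repeating one arrangement measures its noise while leaving its influence hidden.

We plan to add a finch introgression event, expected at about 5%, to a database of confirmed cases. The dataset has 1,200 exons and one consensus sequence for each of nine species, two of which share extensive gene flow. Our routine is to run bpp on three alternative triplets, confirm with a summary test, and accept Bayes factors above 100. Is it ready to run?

The checks all keep the same reduced design, so they can share its blind spot. The match is in logic only.

| Fusion assay | Finch analysis |
|---|---|
| One probe arrangement | Three species, no other events |
| Replicates | Agreeing triplets and summary test |
| Swapping probes | Changing species number and events |

The routine could therefore list a doubtful event as confirmed. With one sequence per species, decisive support for a few percent can vanish or return as species and other events are added, even when triplets agree. The evidence is one event, so check this one:

- Start nine-species runs first.
- Add five-species sets containing the pair with extensive gene flow.
- Fit both sizes with and without that flow.
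- Confirm the event only if support persists throughout, and list it as unresolved if verdicts conflict.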